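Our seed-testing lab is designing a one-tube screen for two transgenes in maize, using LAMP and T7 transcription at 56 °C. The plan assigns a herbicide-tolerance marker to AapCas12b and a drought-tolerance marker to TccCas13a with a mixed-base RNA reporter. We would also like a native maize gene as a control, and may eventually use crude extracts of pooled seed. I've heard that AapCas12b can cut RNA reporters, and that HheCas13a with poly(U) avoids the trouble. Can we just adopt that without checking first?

No, check first. What you heard is true: activated AapCas12b cuts many RNA reporters, the mixed-base one among them, and leaves poly(U) intact. But your original pair produces false signals in some hands and works without apparent interference in others. HheCas13a, meanwhile, sometimes yields no usable one-pot signal. Switching blind could cost you a working assay.

Set up three complete reactions, one with the herbicide marker at 1 ng/µL, one with the drought marker at the same concentration, and one without target. If the herbicide marker lights the RNA channel, run it again with no Cas13a. A signal that survives implicates AapCas12b, and fresh reagents won't cure it. One that disappears sends you looking for contamination or Cas13a cross-activation.

If AapCas12b is at fault, use it with poly(T) and put the drought marker on HheCas13a with poly(U). With a working HheCas13a, those channels are separate. Screen primers and guides, establish that it signals in the full mixture, and repeat the three reactions. Don't count on BrCas12b or eBrCas12b as a shortcut, since both cut RNA reporters in purified form.

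One option for the native gene is then TccCas13a with the mixed-base reporter. AapCas12b will still light that channel, so the control is informative only when the herbicide marker is absent. Your reporting rules must accept that marker as evidence of a valid extract. TccCas13a also cuts poly(U), and using less poly(U) reduces the resulting leak into the drought channel.

A workable starting mix has each enzyme–guide complex at 80 nM, poly(T) at 4 µM, poly(U) at 1 µM and mixed-base reporter at 2 µM. Incubate at 56 °C for an hour with synthetic DNA, or two with 10 ng of cellular DNA.

Crude seed extracts need their own validation, as do pools with scarce drought marker and abundant herbicide marker. A new temperature, buffer or Cas12 also means checking again.

Run the three reactions on your existing design, and buy HheCas13a only if you trace a stray signal to Cas12b.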